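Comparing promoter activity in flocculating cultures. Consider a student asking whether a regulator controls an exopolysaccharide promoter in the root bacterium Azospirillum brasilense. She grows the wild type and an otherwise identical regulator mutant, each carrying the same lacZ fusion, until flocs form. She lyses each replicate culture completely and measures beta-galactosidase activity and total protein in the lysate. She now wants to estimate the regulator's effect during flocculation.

The direct comparison is appropriate. A second genetic background is needed when a matrix gene has been deleted to suppress clumping, because that deletion may change the promoter's response to the regulator. These strains retain their matrix biosynthesis genes, and measuring protein in complete lysates avoids unreliable optical densities. Divide each reaction rate by the amount of protein assayed, compare log activities across independent cultures, and report both the fold change and the absolute difference. The result applies to matrix-producing cells under the conditions tested.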